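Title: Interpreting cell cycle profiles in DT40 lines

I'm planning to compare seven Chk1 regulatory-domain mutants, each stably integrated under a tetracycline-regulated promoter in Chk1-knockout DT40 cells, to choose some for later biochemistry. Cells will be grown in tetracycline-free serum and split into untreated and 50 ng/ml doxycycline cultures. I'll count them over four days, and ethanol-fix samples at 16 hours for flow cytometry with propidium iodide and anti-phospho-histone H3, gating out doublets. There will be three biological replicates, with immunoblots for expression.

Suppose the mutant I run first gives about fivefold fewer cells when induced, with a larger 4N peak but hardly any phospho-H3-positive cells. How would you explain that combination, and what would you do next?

I start with the fact that a 4N peak contains both G2 and mitotic cells, and phospho-H3 separates them. More 4N cells with almost no phospho-H3 suggests that cells finish replication but fail to enter mitosis. That fits Chk1, which inhibits Cdc25 and so keeps Cdk1 inactive. Its regulatory domain normally restrains the kinase, so a mutation there could activate it without DNA damage. Fivefold fewer cells is only about 2.3 lost doublings, easily explained over four days in a line that doubles roughly every ten hours.

Could doxycycline itself do this? It can impair mitochondrial translation and growth, but generally at micrograms per millilitre, some twentyfold or more above this dose. A nearly complete block to mitotic entry within 16 hours at 50 ng/ml is very unlikely. Any similarly treated mutant that keeps cycling would confirm that.

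I also wonder whether the cells could have slipped through mitosis into a tetraploid G1 state. That would have to affect much of the population within one or two cycles, and in p53-deficient DT40 cells I would expect them to replicate again and move towards 8N. Without that population, G2 arrest is much more likely.

My reading is that this mutant is probably constitutively active and arrests cells in G2, so I would keep it for biochemistry. Next I would add nocodazole for several hours after induction, expecting uninduced cells to accumulate phospho-H3 while induced cells do not. I would blot for inhibitory Cdk1 Tyr15 phosphorylation, and for gamma-H2AX to see whether damage accompanies the arrest. Then I would test whether a Chk1 inhibitor or an added kinase-dead substitution abolishes the arrest, and compare the mutant's kinase activity with wild-type Chk1 expressed at a similar level.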